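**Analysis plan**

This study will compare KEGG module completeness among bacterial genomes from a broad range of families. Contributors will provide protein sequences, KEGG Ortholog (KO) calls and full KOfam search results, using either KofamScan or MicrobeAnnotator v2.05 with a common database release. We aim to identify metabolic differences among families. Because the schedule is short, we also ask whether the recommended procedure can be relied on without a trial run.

Each KO call originates in a match between a protein and a profile, normally accepted at that profile's bit score threshold. Certain profiles built from very few sequences have none. KofamScan omits them by default, while MicrobeAnnotator v2.05 admits their hits regardless of score. Simply merging submissions would inflate individual modules in some genomes while leaving near-complete totals almost unchanged.

1. We will first list the release's thresholdless KOs and screen every submission for them. Where they occur, we will inspect e-values and withdraw the calls. This is the essential correction.

2. We will recalculate completeness from each protein's accepted hit with the lowest e-value. Modules that change will be recorded as unresolved, because withdrawal also loses any genuine members.

3. If a withdrawn KO is needed, we will score its training sequences against its profile and readmit only hits matching or exceeding the lowest score.

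4. For profiles with thresholds, we will retain passing hits. For unannotated proteins, we will collect unfiltered hits with e-values at most 1e-5 and scores at least half the threshold, assign a KO where only one is named, and update completeness.

5. Conclusions resting on short modules or rescued calls will require review of reference alignments, conserved domains and neighboring genes.

Steps 1 and 2 need no trial for bacterial genomes with this software. They remove poorly supported calls and roughly halve the affected annotations' rate of conflict with eggNOG-mapper. Step 4 can also be used directly. Its cutoffs work, though they may not be the best possible, and it annotates roughly an eighth more genes, with weaker support than standard calls.

Step 3 is workable but restores very few calls, and their accuracy is unknown, so any that matter will receive the review in step 5. A later software version would need a fresh check, and none of these steps demonstrates enzyme activity.

We will proceed with removal and near-miss rescue without a pilot, and base no conclusion on a readmitted call alone.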